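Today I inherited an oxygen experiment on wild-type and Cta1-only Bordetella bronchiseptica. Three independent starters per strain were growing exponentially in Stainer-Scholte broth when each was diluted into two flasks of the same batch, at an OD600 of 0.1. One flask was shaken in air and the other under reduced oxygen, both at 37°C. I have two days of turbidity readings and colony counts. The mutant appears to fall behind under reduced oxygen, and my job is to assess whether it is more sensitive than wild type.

The starters were already multiplying in the broth used for the experiment. That matters with this genotype, because Cta1-only colonies moved directly from Bordet-Gengou blood agar fail to start in Stainer-Scholte broth. In that circumstance I would pass them over Stainer-Scholte agar before believing in a defect. These cells had already made the transition, and dilution changed neither their medium nor their liquid format. Each pair of flasks also shares a starter. An extra plate would resolve nothing, so I will analyze the data as they stand.

1. I will subtract the medium blanks and plot the natural logarithm of OD600 against time for every flask, using readings within the instrument's linear range.
2. I will fit the exponential portion of each curve to obtain its growth rate, recording lag and maximum density separately.
3. For each starter, I will divide the rate under reduced oxygen by the rate in air. This gives me three independent ratios per strain.
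4. I will compare the log ratios between strains and report the difference with a confidence interval, showing all the individual values. This is the central comparison, since less oxygen may slow wild type too. With three starters each, I should expect limited precision.
5. I will check that colony counts support the same reading during growth. Late samples need separate treatment, because after about 30 hours in air viability can decline while turbidity barely moves.
6. I will confirm from the run records that both strains had the same fill volume, shaking speed and gas supply.

If the mutant loses a clearly larger share of its growth rate, I will report that it is more sensitive to reduced oxygen in this medium, at the level tested.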